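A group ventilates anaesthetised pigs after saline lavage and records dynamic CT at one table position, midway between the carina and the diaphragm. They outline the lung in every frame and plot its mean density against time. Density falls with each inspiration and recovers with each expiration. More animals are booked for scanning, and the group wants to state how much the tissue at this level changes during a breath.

**Question 1. Is the plotted fall likely to be larger or smaller than the fall in the tissue seen at expiration?**

It is probably smaller. Inspiration moves lung caudally, drawing cranial tissue into the plane. Because injured lungs collapse basally, you might expect that tissue to be better aerated. However, only the neighbouring few millimetres matter, and here pig lung gets denser towards the hila, by roughly 3 HU/mm. The arriving tissue therefore masks part of the fall, perhaps 5–15 HU.

**Question 2. How should the group estimate the masked amount?**

They should acquire three adjacent slices simultaneously during ventilation, since breath holds allow extra recruitment. After consistently excluding large vessels and bronchi, they regress inspiratory mean density on slice position. The slope is g, positive when density rises cranially.

Next, they deformably register expiratory to inspiratory volume scans, inspect the alignment and calculate the slice's mean caudal displacement, d. They repeat this at each PEEP and examine ventral-to-dorsal bands separately, because the middle third moves most after lavage.

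With changes taken as inspiration minus expiration, tissue change = observed change − g × d. For example, −70 HU with g = 3 HU/mm and d = 3 mm becomes −79 HU. Finally, they check the correction against the difference between tracked-tissue and fixed-plane changes in the volume scans.

**Question 3. What can they claim before collecting those data?**

They can report a fixed-plane fall that is probably conservative, while treating small inspiratory rises in density or blood fraction as possible artefacts. Whole-lung change remains a separate question. The correction has not been directly validated and findings vary between laboratories, so they should confirm the gradient themselves, especially with another level, posture or injury model.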